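A microbiologist would naturally assume that the slimiest E. coli colonies have the busiest capsule genes. Yet slime probably reflects how much polymer the cells shed. A strong producer that keeps its capsule attached can look unremarkable, so transcripts must be measured directly.

An electron microscopist may likewise judge how many motor proteins coat a microtubule from the diffraction signal of their regular spacing. Motors that bind well but wobble give little signal, and seem scarce. Both measurements demand something extra, shedding or order, and underrate whatever lacks it.

**Worked case**

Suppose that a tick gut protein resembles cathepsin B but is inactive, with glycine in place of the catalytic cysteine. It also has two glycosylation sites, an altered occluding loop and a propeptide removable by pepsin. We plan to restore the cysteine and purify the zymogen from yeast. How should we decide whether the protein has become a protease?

Only one part of a divergent protein is being repaired, so tests that depend on its other parts may miss real catalysis. Cleavage corresponds to capsule production or motor binding, while accepting an inhibitor or probe corresponds to shedding or order. Insisting on both could make a revived enzyme look dead.

A restored cathepsin B paralog can indeed cut substrates while resisting E-64, going unlabeled by DCG-04 and quickly destroying itself. For the tick protein this is only a suspicion, so test cleavage directly. Process mutant and inactive parent identically with immobilized pepsin at pH 4, sampling densely in the first five minutes and on to thirty. Stop with 10 µM pepstatin A, remove the beads, and assay at once with 25 µM Z-Phe-Arg-AMC and 2 mM DTT. Check on a gel that the parent was processed and survived. Accept reproducible, concentration-dependent cleavage that the parent and a pepsin-only mock lack, without requiring normal inhibition.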